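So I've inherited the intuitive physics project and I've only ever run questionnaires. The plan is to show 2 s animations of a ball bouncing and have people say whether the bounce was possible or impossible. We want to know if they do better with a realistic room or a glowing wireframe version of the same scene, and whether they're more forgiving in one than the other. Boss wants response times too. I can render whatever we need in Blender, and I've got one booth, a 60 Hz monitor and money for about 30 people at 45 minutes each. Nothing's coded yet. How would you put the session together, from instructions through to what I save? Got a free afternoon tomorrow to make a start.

I'd test everyone on both styles in separate blocks, since mixing encourages one shared standard and muddies your forgiveness comparison. In a mixed list, the wireframe may also draw "impossible" answers just for looking unreal, and switching may slow one style more than the other. Use four blocks of 80 trials, half possible and shuffled within each block, ordered ABBA for half your people and BAAB for the rest. At about four seconds a trial, that leaves time for consent and breaks.

Render identical trajectories in both styles at 60 fps, matching camera and bounce time. Choose one violation, such as rebound angle, at four sizes, and vary the launch so nothing else gives it away. Pilot for about 75% correct.

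Explain what counts as impossible, say that half are, and ask for quick, accurate responses. Give 12 practice trials per style with feedback, then drop it so you don't train away the bias. Each trial has 500 ms of fixation, the clip and a keypress, allowed and timed from the bounce.

Save a row per trial with participant, block, style, clip, violation size, key mapping, response, RT and dropped frames. Counting correct "impossible" responses as hits, compare d′ (sensitivity), criterion c (higher means more forgiving) and median correct RT with paired tests. Check whether the differences depend on block order.

Tomorrow, get four clips running in PsychoPy Builder and check the data file before rendering the rest. Make sure floor contact is clear in the wireframe, which loses the shadow cue.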